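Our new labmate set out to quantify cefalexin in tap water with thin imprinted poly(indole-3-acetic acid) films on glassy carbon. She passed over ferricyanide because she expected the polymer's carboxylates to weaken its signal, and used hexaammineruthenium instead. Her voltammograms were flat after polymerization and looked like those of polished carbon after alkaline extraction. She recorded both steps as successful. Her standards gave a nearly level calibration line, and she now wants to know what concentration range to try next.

A probe's current reports rebinding only while the extracted film still limits that probe's reaction. Extraction opens pores and can remove about half the thickness, so a coating that stopped everything may afterwards barely impede hexaammineruthenium or ferrocenedimethanol. Stronger standards are unlikely to help. She should use ferricyanide, whose suppression gives binding something to act on. Whether that suppression reflects charge repulsion or shorter-range electron transfer is unsettled.

1. Make imprinted and non-imprinted electrodes under identical conditions, recording the probe peak before and after polymerization.
2. Take all readings in 10 mM ferricyanide in pH 7.4 phosphate buffer. Run differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl, with 100 mV, 50 ms pulses at 20 mV/s.
3. Extract for 30 minutes in stirred 0.1 M NaOH. Methanol or longer treatment can reduce rebinding.
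4. Record I₀. It should rise substantially yet remain clearly below the bare peak. If ferricyanide also recovers fully, suspect film damage. If it stays completely blocked, compare the probes again at all four stages.
5. Rinse with a fixed volume of water, incubate in stirred, probe-free sample to a plateau (about 30 minutes), repeat the same rinse and record I.
6. Calculate S = (I₀ − I)/I₀, and settle the conditions by S and its lead over the control.
7. Plot S against log concentration over 10–1000 nM for both kinds of film. Use a fresh film each time unless reuse has been validated, because re-extraction can make responses erratic.
8. Run blanks and spiked tap water, and test cefadroxil, cefaclor and ampicillin, which also bind these imprints.

The two calibration slopes may prove almost equal, in which case much of the response is nonspecific. The preference for ferricyanide has little support beyond this polymer and template on carbon, so she should recheck it if she changes the film's thickness or charge.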